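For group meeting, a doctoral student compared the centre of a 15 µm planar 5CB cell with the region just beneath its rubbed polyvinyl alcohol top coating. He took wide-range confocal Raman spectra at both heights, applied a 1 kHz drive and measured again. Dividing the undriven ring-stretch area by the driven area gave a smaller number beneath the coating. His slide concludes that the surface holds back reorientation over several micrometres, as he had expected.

Each of these numbers is the product of an orientation factor and an optical factor. The drive changes the refractive index of 5CB, reshaping and displacing the focus, and it does so unequally at the two heights. Surface anchoring is real, but agreement with expectation does not show that it produced this difference.

He can separate the factors using the spectra he already has. At each height, he should take the undriven-to-driven ratio of the 625 cm⁻¹ band, which is insensitive to polarisation and so measures the optical factor. Dividing his 1605 cm⁻¹ ratio by it leaves the orientation factor. The error bars must include the noise of both bands, and a polarisation sweep on the undriven, untwisted cell should confirm that the reference stays flat.

If the corrected value is still clearly smaller beneath the coating, the data support reduced reorientation there. If the two values agree, the original contrast came from the optics and the slide needs changing. A restrained layer much thinner than the focal depth would still be possible.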